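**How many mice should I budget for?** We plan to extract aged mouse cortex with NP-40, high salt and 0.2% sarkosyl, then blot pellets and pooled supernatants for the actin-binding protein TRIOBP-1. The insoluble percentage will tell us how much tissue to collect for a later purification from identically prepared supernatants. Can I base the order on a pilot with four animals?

**Best answer.** Your pellet figure lumps together everything that sediments. Such totals mislead when they are credited to just one ingredient. Mild TRIOBP-1 pellets probably contain much functional, actin-bound protein, so they can shrink even where aggregates are more common. An aggregation study would need harsher washes, shown to remove actin and keep a known aggregate.

You, however, are asking how much protein reaches the supernatant. A molecule in the pellet is equally unavailable whether it is aggregated or bound to actin.

Run the pilot as planned. Divide the amount you need by the soluble yield per mouse, allow for purification losses and variation between animals, and place the order.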